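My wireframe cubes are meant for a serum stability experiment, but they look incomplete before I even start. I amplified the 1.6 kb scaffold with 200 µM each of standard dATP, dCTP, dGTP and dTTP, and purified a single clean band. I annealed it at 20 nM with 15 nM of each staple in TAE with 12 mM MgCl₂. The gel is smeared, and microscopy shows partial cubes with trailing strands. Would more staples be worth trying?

Your PCR contained only standard nucleotides, so the scaffold has an ordinary backbone. Extra staples are a poor remedy when a scaffold has been made with too much α-thio-dNTP, around 35% or more, because the modification itself then hinders folding. That cannot be happening here.

You simply have fewer copies of each staple than of scaffold, so go ahead and add more. Keep the scaffold at 20 nM, raise every staple to 200 nM and repeat the anneal. Look for a sharp band and complete cubes before moving on to serum.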